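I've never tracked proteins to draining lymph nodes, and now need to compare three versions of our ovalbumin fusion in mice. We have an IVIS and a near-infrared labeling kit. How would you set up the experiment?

I'd inject each version subcutaneously at the hock and compare excised popliteal nodes, since injection-site glare can swamp them in live images.

Label all three to about one dye per ovalbumin, remove free dye, and confirm by SEC that size is unchanged. Inject 10 µg of ovalbumin equivalent in 20 µL, using your intended adjuvant.

Pilot at 4, 24 and 72 hours, then use five mice per version at the best early time and five at 72 hours or later. A version that arrives slowly may stay longer, so the ranking can reverse between the two. Include free-dye and uninjected controls. Image popliteal, inguinal, iliac and opposite-side nodes on black paper with identical, nonsaturating settings. Report background-subtracted radiant efficiency, normalized to each injected solution's fluorescence.

For live imaging, shave the legs and start alfalfa-free chow a week or two ahead. Freeze the nodes in OCT afterward, since sections can show whether antigen reached the follicles.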